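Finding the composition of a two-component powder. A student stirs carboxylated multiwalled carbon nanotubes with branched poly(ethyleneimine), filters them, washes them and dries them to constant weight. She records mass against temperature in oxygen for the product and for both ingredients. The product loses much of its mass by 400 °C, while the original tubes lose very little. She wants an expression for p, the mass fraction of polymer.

Measure nitrogen in all three materials by elemental analysis, and derive p from that. Two mass balances show why.

One gram of product contains p grams of polymer and 1 − p grams of tubes. If heating removes fractions A and B of these, the loss is L = pA + (1 − p)B. Solving requires B for coated tubes, but the blank supplies it only for bare ones. Polyamine-coated tubes seem to burn alongside their polymer, so the blank's B is too small, and p can emerge two to three times too large.

Nitrogen contents also add by mass, but do not depend on when anything burns:

N_product = pN_polymer + (1 − p)N_tubes.

Rearranging gives p = (N_product − N_tubes)/(N_polymer − N_tubes).

This holds if free polymer and nitrogenous contaminants are gone, the reference polymer matches the bound form, and the numerator is well above measurement scatter.

Premature burning rests on sparse, indirect evidence. To test for it, put the nitrogen-based p and the ingredients' losses into the first equation, and see whether the observed loss greatly exceeds the prediction.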